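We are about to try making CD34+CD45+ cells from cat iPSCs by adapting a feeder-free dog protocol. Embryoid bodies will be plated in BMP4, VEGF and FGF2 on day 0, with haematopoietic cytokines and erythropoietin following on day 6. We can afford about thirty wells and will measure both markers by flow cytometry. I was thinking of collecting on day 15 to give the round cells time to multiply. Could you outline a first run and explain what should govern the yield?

Plan provisionally for day 7. In the canine protocol, apparently in one efficient line, CD34+CD45+ cells appear mainly on days 6–7 and are undetectable by day 9. Round cells accumulate until day 18 but become almost all erythroid. The window is not established for cats, but you should check for it before trusting day 15.

1. Confirm that your antibodies recognise feline CD34 and CD45 and that your cytokines act on cat cells.
2. Assign three wells to each of days 5, 6, 7, 8, 9 and 15, and keep the remainder for the main harvest.
3. Change medium on day 6, retaining floating cells. The dog recipe uses canine SCF, human TPO and human FLT3L at 50 ng/mL each, canine IL-3 and IL-6 at 5 ng/mL each, and canine erythropoietin at 3 U/mL. Treat it as a starting point.
4. At each sampling, pool floating cells with the dissociated adherent layer. Stain with a viability dye and isotype controls, and count viable double-positive cells per well.
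5. Take the main harvest on day 7, and test colony formation in cytokine-containing methylcellulose. The dog assay includes 50 ng/mL canine GM-CSF and, from unsorted cells, gives mainly small erythroid colonies.
6. If counts never exceed background, check staining and CD34 induction. Otherwise, keep day 15 for future runs if it matches the best day within replicate scatter, and move to the peak if it does not.

The reason for the short canine window is unsettled. The likely explanation, still untested, is a brief wave of primitive-type progenitors that soon become erythroid. Alternatively, the day 6 medium may push maturation and stop new progenitors forming. Your counts will locate a window without distinguishing these causes, and either would call for the same early collection. Start with day 7, then scale up by adding wells on the day your feline counts support.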